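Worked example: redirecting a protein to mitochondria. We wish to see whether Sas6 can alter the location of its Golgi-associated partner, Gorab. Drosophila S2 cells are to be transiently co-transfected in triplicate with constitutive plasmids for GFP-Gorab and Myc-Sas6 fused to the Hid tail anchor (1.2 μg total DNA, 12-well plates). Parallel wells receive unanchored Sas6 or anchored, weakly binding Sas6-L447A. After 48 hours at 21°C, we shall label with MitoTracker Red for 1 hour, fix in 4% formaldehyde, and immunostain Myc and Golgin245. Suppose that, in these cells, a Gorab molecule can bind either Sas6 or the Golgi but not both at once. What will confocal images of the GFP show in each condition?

With anchored wild-type Sas6, GFP will coincide with Myc and MitoTracker, while its signal at Golgin245 puncta will be reduced, and may be almost absent in cells rich in bait. With unanchored Sas6, GFP will appear at the Golgi and in the cytoplasm, perhaps with centriolar dots or Sas6 aggregates, but without mitochondrial enrichment. With anchored L447A, Myc will mark mitochondria, but GFP will remain mainly at the Golgi, with little or no mitochondrial signal.

The Hid anchor displays Sas6 on the outer mitochondrial membrane, where it captures cytosolic Gorab. Because binding is exclusive, each captured molecule is unavailable to the Golgi, and Golgi membranes are not dragged along. Unanchored Sas6 can compete for Gorab but has no mitochondrial address, whereas L447A has the address but binds poorly.

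Might the bait merely soak up surplus Gorab? That could leave some Golgi signal in cells with more Gorab than bait, but Sas6 is also overexpressed, and the captured GFP would still mark mitochondria. The contrast between conditions therefore stands, showing binding-dependent redirection of GFP-Gorab.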